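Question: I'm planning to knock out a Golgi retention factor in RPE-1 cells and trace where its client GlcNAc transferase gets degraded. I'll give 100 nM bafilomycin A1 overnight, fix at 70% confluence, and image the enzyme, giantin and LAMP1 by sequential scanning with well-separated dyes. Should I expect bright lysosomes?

Best answer: People will mention bleed-through, but your dyes and sequential scans deal with that. Ask instead whether your blocker changes anything else that determines the signal. If a side action pushes against the intended one, a real contribution can seem absent. Ecologists use BES to shut down methanogens, but in oxygenated lakes it can also stimulate methane production, possibly through photosynthetic bacteria, so methanogens may be undercounted.

Lysosomal brightness depends on both arrival and destruction. Bafilomycin reduces destruction, but it also inhibits the Golgi's proton pumps and seems to hold cargo there. You may get a bright Golgi and dim lysosomes, depending on the line, and wrongly infer that degradation happens elsewhere.

Rescue in the Golgi after overnight treatment doesn't reveal the enzyme's usual fate. Purify lysosomes from parental and knockout cells without bafilomycin, and blot for full-length enzyme and fragments that your stain could miss, normalizing to LAMP1. Digestion can push the mutant signal even below wild type, so prepare an untreated set and a set given E64d, leupeptin and pepstatin A for 24 hours. A rise in mutant lysosomes supports delivery, while a negative result remains inconclusive.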